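The useful output of a treatment often peaks at moderate intensity and declines beyond it. Consider lysine hydrochloride, used to stop glutaraldehyde cross-linking. The coloured reaction product forms fastest at an intermediate dose and more slowly with a large excess, probably because of the accompanying salt. High doses all reach the same final colour, however, so an endpoint reading conceals the decline. A reassuring measurement can thus accompany an overdone step.

Worked case.

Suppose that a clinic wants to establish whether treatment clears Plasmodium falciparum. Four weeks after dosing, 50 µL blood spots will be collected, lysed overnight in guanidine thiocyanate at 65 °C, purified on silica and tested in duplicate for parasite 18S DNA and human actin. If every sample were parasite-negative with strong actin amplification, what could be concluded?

The long incubation corresponds to the excess lysine, and actin to the final colour, which looks satisfactory regardless. The resemblance is one of pattern only. Lysine merely slows a reaction, whereas here the wanted signal can disappear, for unknown reasons, and waiting longer is no remedy. Patients with a few surviving parasites could be declared cured.

Clearance could therefore not be concluded. Overnight lysis can make low-density parasite DNA undetectable while improving human DNA recovery. Extract fresh spots for one hour at 65 °C, and purify immediately. Include a blank and a spot with about 2,000 parasites/mL in each batch, and distrust the negatives whenever that positive fails, however strong the actin.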